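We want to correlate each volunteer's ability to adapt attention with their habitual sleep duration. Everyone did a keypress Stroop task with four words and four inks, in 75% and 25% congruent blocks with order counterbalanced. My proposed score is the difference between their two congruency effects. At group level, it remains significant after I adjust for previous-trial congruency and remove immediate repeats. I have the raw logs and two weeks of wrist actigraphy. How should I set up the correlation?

A quick correlation could link sleep to "adaptation" when your score really measures memory for a recent response. A word retrieves whichever response it last received, even several trials back, so your adjustments leave much of this effect in place.

With k colours and congruent proportion p, that response fits with probability p on congruent trials and (1 − p)/(k − 1) on incongruent trials. Your gaps are two thirds and zero, so a matching benefit of, say, 30 ms would create a 20 ms score.

1. In the unfiltered logs, locate each word's latest earlier appearance within person and block.
2. Set `match` to +0.5 if that response is required now, and −0.5 otherwise.
3. Discard first appearances and trials with errors on the current trial, preceding trial or earlier appearance.
4. On identical trials, fit multilevel `cong * block_type` models with and without `match`.

Results differ across laboratories, so see whether your interaction actually shrinks. If it disappears, retrieval suffices to explain the average score. Test sleep using `cong * block_type * sleep` alongside `match * sleep`, remembering that any remaining interaction could reflect control or contingency learning.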